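A melanoma researcher would naturally assume that equally viable cells make equally good tumours. Yet B16F10 mouse cells that have been crowded in the dish give smaller or fewer tumours after injection, probably because they have shifted towards a mature, slower-growing state.

A physiologist might likewise trust identical dishes of rat abdominal fat. But the hormone angiotensin II lowers a fat-handling enzyme's messenger RNA in tissue from fed rats at midday, and seemingly not after fasting, probably because a relay protein is scarce.

In both, earlier life shapes the test.

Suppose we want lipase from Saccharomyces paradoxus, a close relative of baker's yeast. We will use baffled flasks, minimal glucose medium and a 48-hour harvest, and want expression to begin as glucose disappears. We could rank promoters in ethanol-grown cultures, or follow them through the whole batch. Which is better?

The ranking and the job would use differently prepared cells, so performance may not transfer. Glucose exhaustion corresponds to the crowding or fasting, and the ethanol screen could crown a poor producer. Since this history is our process, we must choose within it.

In baker's yeast, ADH2 excels on ethanol but is about thirtyfold weaker after minimal-medium glucose runs out. HXT7 and SSA1 rise instead, peaking near 24 and 48 hours. For the relative, that is only a suspicion. So follow all three with GFP through the batch, sampling every four hours around glucose exhaustion and at harvest, with SSA1 as the leading candidate.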